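Seeing nearly normal roots on flat plates under steady light, you might decide that an Arabidopsis mutant has all the auxin it needs. Yet on upright plates, three dark days followed by four light days can expose wandering roots and degenerating tips. Nobody knows why this schedule magnifies the hormone shortage.

You might equally dismiss an extract that fails to switch on pigment genes in cultured melanoma cells. If it works by amplifying a hormone from neighbouring skin cells, it has nothing to amplify until a little hormone is added. In each case, a negative holds only for the undemanding condition tested.

Try this exercise.

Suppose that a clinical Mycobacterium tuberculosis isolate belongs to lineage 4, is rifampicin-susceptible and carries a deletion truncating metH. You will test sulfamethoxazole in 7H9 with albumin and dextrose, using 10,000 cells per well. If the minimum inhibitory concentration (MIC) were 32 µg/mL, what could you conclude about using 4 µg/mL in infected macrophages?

The solution begins with what the broth omits. As with the roots and pigment cells, an absent challenge can hide a real effect, although the mechanisms differ. The metH deletion matches the seedling's concealed defect, and vitamin B12, apparently supplied by the host, matches the missing hormone. Concluding that 4 µg/mL must fail could discard an effective dose.

When MetH is defective, B12 represses the only working methionine synthase, MetE. Folate is trapped, and the sulfonamide MIC can fall a hundredfold. Repeat the test without B12, with B12 titrated from 1 µM, and with B12 plus 1 mM methionine. Require drug-free growth in each. Sensitization that survives methionine argues against simple starvation. Run a MetH-intact strain alongside, which should shift little.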